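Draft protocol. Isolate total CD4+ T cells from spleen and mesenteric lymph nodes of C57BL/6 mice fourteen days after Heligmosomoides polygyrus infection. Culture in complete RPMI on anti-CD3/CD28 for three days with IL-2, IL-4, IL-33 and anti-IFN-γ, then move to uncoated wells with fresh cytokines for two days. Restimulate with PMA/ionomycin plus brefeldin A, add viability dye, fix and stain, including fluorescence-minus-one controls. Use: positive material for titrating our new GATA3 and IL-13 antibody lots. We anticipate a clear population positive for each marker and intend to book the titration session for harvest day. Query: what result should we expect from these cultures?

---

Two weeks into H. polygyrus infection, the mesenteric nodes should hold a substantial Th2 population, even in C57BL/6 mice. The spleen will dilute it somewhat, but also supplies naive cells that IL-4 and anti-IFN-γ will push in the same direction.

Standard polarisation starts from naive cells, whereas this preparation includes effectors and regulatory T cells, so I wonder whether the mixture changes the outcome. This worm expands regulatory cells, and both IL-2 and IL-33 can support them. However, they start as a minority, and strong costimulation with added IL-2 largely overrides their suppression in culture. I doubt they could take over in five days. Existing effectors may suffer some activation-induced death on anti-CD3, but removal from the coated wells at day three limits that, newly polarised cells will replenish them, and the viability dye will exclude the casualties. Parasite products can interfere with IL-33, but the worms remain in the gut, and washed T cells are receiving recombinant cytokine.

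Could five days be too short for IL-13? From purely naive cells the yield can be modest, but these cultures include cells already primed in vivo, and IL-33 favours IL-13 production in those bearing its receptor. PMA and ionomycin with brefeldin A should reveal them well. GATA3 needs the usual nuclear fixation and permeabilisation, which is generally compatible with detecting IL-13. Most cells may express some GATA3, leaving few internal negatives, but the fluorescence-minus-one control will place the gate and the dilution series will show where signal saturates.

I expect, with good confidence, a large GATA3-positive population, probably most live CD4 cells, and a smaller but distinct IL-13-positive population lying mainly within it. That is suitable material for titrating both lots, so I would run the protocol as drafted and book the session for harvest day.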